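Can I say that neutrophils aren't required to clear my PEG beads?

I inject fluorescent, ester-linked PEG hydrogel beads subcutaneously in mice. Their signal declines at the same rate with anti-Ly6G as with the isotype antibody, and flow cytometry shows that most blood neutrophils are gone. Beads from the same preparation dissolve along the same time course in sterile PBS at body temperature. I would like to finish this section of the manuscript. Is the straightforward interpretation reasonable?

Yes, it is, and your PBS result is the reason. The beads dissolve at their usual speed with no cells present, so ester hydrolysis is enough to explain their lifetime.

A negative depletion result becomes misleading when a material depends on cell-derived oxidants for its breakdown, as hyaluronic acid gels can. The handful of neutrophils that escape the antibody may then keep the process running. In that setting you would test mice lacking the oxidative burst, and follow implants through cell ablation and recovery, before dismissing neutrophils. Your beads show no acceleration in the animal, so you have no reason to add those experiments.

Divide each animal's signal by its early baseline, estimate the time to half signal, and give the difference between groups with a confidence interval. Put the PBS curve on the same figure. You can then write that bead loss was not appreciably changed by neutrophil depletion and matched cell-free degradation, consistent with hydrolysis. Keep the claim to the breakdown of this formulation under the skin.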